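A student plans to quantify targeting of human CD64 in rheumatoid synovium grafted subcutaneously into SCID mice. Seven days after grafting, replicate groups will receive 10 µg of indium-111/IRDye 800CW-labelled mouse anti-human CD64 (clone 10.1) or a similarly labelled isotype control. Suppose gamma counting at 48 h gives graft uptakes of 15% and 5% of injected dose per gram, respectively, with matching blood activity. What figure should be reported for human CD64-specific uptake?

The obvious reading is that specific uptake is the difference between the two groups: 15 minus 5, or 10% of the injected dose per gram. The isotype control estimates what accumulates through blood content, leaky graft vessels, nonspecific retention and Fc-mediated binding. Matching blood activity supports the subtraction, because it indicates that the grafts had comparable supplies of circulating tracer. By 48 hours, intact IgG has also had time to enter the tissue and bind.

That reading could be undone if the antibody also recognised mouse CD64. SCID mice lack functional B and T cells but retain macrophages, which can enter a graft. Binding to those cells through the antigen-binding site would not be reproduced by the isotype, so it would be wrongly counted as human signal.

For that to matter, clone 10.1 would need appreciable affinity for the mouse protein. It is, however, a mouse antibody raised against human CD64 and used as a human-specific reagent. Mouse CD64 is a self protein in the species that produced it, making such recognition unlikely. The blood data agree: an antibody binding macrophages throughout the liver, spleen and marrow would be expected to clear faster than its control at a dose of only 10 µg. Any capture by mouse Fc receptors through the antibody's constant region is shared by the isotype and is already subtracted.

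The straightforward reading therefore holds. **The student should report human CD64-specific uptake of about 10% of the injected dose per gram of graft at 48 hours**, with a confidence interval calculated from the replicate animals. This is two-thirds of the total graft uptake and corresponds to a threefold ratio over the isotype control.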